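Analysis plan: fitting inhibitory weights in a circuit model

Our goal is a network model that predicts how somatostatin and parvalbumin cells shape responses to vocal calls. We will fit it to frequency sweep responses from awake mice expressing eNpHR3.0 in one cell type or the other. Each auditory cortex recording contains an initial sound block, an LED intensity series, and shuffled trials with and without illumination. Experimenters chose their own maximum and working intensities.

Before fitting, we will establish whether each recording still represents normal cortex. Excessive interneuron suppression, even during an intensity series, can eliminate sound responses and cause lasting bursting. Shuffled trials would all share that state, and the model could assign a weak weight to inhibition that normally matters.

1. We will compare light-off firing rate, burstiness, and evoked responses in the initial block, after the series, and at the end. Persistently shifted sessions will not constrain the weights. This direct check is needed because the risk is unquantified and bright light has given different outcomes across labs.
2. We will measure suppression from spontaneous firing as 100 × (on − off)/off, since LED output does not measure silencing. We will accept roughly 25–100%, matched between cell types.
3. Replacement sessions will use unexposed mice. After recording a baseline, we will start dim, stop at the first clear firing increase, keep that intensity, and repeat the stability checks.
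4. We will model suppression as partial. A negligible tuning change will not justify deleting a connection when predicting call responses.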